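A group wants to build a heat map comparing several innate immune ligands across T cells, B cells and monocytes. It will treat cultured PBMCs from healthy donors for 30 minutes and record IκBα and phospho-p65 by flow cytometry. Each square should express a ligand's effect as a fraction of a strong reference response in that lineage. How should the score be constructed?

Scale T and B cells to 50 nM PMA alone and monocytes to 100 ng/mL ultrapure LPS, each given for 30 minutes at 37°C.

To see why, write a lineage's median fluorescence as F = b + kx, where b is background, k is staining gain and x is the amount of target. Subtracting that lineage's vehicle value removes b. Dividing by a reference change removes k:

Score = (F_ligand − F_vehicle) / (F_reference − F_vehicle).

This works for both rising phospho-p65 and falling IκBα, provided that the denominator is well clear of noise.

PMA meets that condition in T and B cells, essentially all of which respond without ionomycin. Monocytes lack a robust response to it, so a universal PMA reference would make their scores inflated and unstable. A denominator one tenth as large multiplies a score by ten. LPS gives monocytes a large denominator, but cannot serve T or B cells, which it doesn't activate at this time point.

Compute each donor's lymphocyte squares against PMA and monocyte squares against LPS.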